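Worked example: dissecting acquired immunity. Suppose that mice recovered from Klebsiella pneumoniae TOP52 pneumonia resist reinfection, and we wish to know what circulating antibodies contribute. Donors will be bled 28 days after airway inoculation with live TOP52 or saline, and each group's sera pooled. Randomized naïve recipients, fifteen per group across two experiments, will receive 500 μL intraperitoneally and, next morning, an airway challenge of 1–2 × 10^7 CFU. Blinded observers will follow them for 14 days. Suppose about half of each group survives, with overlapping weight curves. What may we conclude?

Serum transfer supplies a donor's circulating antibodies without its immune cells. Antibody injected into the peritoneum reaches the blood within hours, and IgG persists with a half-life of several days to a week, entering the airspaces more readily as they become inflamed.

Could a single injection be too little? A mouse has roughly 1 to 1.5 mL of plasma, so 500 μL is a large dose. After distribution into tissues, recipients should carry very roughly a fifth to a third of donor IgG levels throughout the decisive first days. Strongly protective serum ordinarily works at that dilution. Moreover, a challenge that kills only half the controls leaves ample room to reveal a benefit.

We may therefore conclude that convalescent serum conferred no detectable protection, and that circulating antibodies alone are unlikely to explain the donors' resistance. Fifteen mice per group cannot exclude a modest benefit, and antibodies may still assist other defences in recovered animals. The result points towards cellular or local lung immunity, making T-cell depletion in recovered mice a sensible next experiment.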